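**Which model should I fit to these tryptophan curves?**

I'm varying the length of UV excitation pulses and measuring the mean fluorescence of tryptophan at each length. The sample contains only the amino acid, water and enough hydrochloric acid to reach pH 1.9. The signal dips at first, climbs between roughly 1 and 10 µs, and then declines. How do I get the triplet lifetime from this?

**Best answer**

Remake the sample with 40 mM HEPES or Tris, titrated to the same pH, before fitting anything. That climb overlaps the triplet decay, so a dark-state fit will shrink or miss it. Light apparently shifts tryptophan into a brighter protonation form, which relaxes about as slowly as the triplet does. Although pH 1.9 is far outside their usual ranges, either buffer makes the effect negligible, evidently by accelerating proton exchange. Step from 0 to 40 mM at your strongest illumination, and fit once the climb has gone and the shape has settled.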